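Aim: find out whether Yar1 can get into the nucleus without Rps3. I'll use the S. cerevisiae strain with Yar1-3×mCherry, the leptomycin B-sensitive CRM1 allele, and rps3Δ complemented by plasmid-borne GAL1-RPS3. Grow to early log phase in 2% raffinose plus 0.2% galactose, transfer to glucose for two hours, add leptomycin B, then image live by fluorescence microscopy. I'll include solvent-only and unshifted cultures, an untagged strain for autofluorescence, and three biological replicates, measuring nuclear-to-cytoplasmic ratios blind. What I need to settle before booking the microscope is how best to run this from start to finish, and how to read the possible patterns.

The nuclear-to-cytoplasmic ratio reports the balance of entry, exit and retention of mCherry. Leptomycin B reveals entry by blocking Crm1-dependent exit. If Yar1 could not enter without Rps3, depleted cells would keep dark nuclei despite the drug, while cells making Rps3 should accumulate signal.

Residual Rps3 could give a false positive. However, Yar1 binds newly made, unassembled Rps3. Glucose represses GAL1 within minutes, and two hours should largely drain the message and free protein. The abundant remainder is in ribosomes and is unlikely to ferry Yar1, so a persistent band on a total-protein blot would not mean depletion had failed.

The tag could also mislead. The roughly 100 kDa fusion should diffuse through pores slowly, whereas cleaved mCherry enters freely. Free mCherry would only equilibrate, though, and would not explain drug-dependent enrichment. An anti-mCherry blot checks this easily.

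Finally, Rps3 loss might weaken nuclear retention or alter export, hiding entry. This limits the interpretation of a negative result but does not undermine a positive one.

The plan is worth booking. Grow cells at 30 °C to an OD600 of roughly 0.3, wash into glucose for two hours, then split between solvent and roughly 100 to 200 ng/ml leptomycin B. Image at zero and about 30 minutes, maintaining the sugar and drug, with a nuclear marker to exclude vacuoles. Treat unshifted cells in parallel, and ideally a glucose-shifted strain with native RPS3. Drug-dependent accumulation after depletion indicates entry without newly made Rps3, and weaker accumulation suggests that Rps3 assists. Accumulation only in cells making Rps3 supports Rps3-dependent entry, although retention remains an alternative. Nuclear enrichment after depletion even in solvent suggests entry with impaired exit. No response in the unshifted cells means the assay has not worked.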